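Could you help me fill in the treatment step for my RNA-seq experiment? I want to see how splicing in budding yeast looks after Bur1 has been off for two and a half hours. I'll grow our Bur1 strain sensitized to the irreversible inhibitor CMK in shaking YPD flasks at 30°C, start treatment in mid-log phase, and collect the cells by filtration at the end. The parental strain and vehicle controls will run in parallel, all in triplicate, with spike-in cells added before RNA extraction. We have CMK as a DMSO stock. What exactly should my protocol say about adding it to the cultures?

The tempting instruction is to add CMK once, because inhibition is irreversible. That permanence applies only to the Bur1 molecules already modified. Two and a half hours exceeds a normal doubling time in YPD, and the cells will keep making new kinase, which stays inhibited only if active drug remains.

CMK is a reactive chloromethyl ketone, and YPD is rich in peptides and other potential nucleophiles. Reaction with the medium and uptake by a growing cell population could plausibly deplete it during the incubation. The endpoint would then reflect partial recovery, and because yeast mRNAs turn over quickly, splicing defects could largely disappear before harvest. Neither vehicle nor parental controls would expose this, since both are expected to have active Bur1 anyway.

Off-target effects are covered by the treated parental strain, and effects of the sensitizing mutation by its own vehicle control. A much larger single dose would increase off-target exposure without ensuring late coverage, so replenishment is preferable. The rate of drug loss is uncertain, and findings on whether inhibition fades in liquid culture vary between labs, but recovery is a credible enough risk to design against.

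The protocol should read: "At an OD600 of about 0.3, add CMK to 20 µM with shaking. Add the same amount again at 50 and 100 minutes from freshly thawed DMSO stock, and filter at 150 minutes. Treat the parental strain identically, and give vehicle cultures equal DMSO volumes at all three times, keeping total DMSO below 0.5%." The low starting density keeps faster growing controls from approaching glucose exhaustion. The concentration and interval are starting estimates, and a dose already validated for this strain should take precedence.

Before sequencing, run one pilot blotting for a Bur1-dependent mark, preferably phosphorylated Spt5, shortly after the first dose, just before each addition and at harvest. If the signal rebounds, shorten the interval.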